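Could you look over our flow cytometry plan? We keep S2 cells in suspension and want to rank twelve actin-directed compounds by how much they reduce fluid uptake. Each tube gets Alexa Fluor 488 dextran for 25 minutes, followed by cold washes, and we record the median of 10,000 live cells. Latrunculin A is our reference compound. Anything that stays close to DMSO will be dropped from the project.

That rule could discard real inhibitors, even your reference. Fly cells can expel a large share of their dextran within minutes, and latrunculin slows this along with entry, so 25-minute medians can look normal despite halved uptake.

1. Rank the compounds using a 1-minute pulse at 1–2 mg/mL, stopping each tube with ice-cold buffer.
2. Preload untreated cells for 2 hours, wash, and chase in each compound or DMSO. Chill aliquots at 0, 1, 2, 3 and 5 minutes to measure efflux.
3. Drop a compound only after seeing both results, since reduced entry with increased retention is still a hit.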